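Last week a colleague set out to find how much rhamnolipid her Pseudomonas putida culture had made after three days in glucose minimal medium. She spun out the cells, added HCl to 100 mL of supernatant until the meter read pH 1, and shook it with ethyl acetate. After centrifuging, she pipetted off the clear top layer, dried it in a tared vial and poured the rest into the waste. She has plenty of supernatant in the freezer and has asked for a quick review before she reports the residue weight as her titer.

The weight is probably too low, perhaps by half or more, and the step to change is the acidification. Acid protonates rhamnolipids so that they leave the water, but at pH 1 it also encourages a heavy interphase between the liquids. This layer, probably protein and peptide, can survive centrifugation and appears to trap product. Hers would have gone into the waste. Too little acid causes the same trouble, so she should repeat the work as follows.

1. Reserve some untreated supernatant for analysis.
2. Bring 100 mL to pH 3.0 with HCl. If the reading drops further, raise it with NaOH before any solvent goes in. This step matters most.
3. Add 20 mL of ethyl acetate and shake at about 250 rpm for 30 minutes at room temperature.
4. Centrifuge and examine the boundary. Measure both phase volumes, because some ethyl acetate dissolves in water.
5. Take off the clear upper layer, and keep any interphase until the product is accounted for.
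6. Assay the reserved supernatant and both phases, preferably by HPLC. Multiply each concentration by its volume to get the starting mass S, aqueous mass A and organic mass O.
7. Calculate recovery as O/S and removal as (S − A)/S. Removal minus recovery estimates the share caught at the boundary.

She should judge the extraction by O/S. The water can be almost empty even when recovery is poor, so neither testing it alone nor extracting it again would help. If she has only a balance, she should treat a substantial interphase as a warning that the weight understates production.

The target of pH 3 rests on limited evidence, and trapping is inferred from the missing mass. If a layer persists, she should extract triplicate aliquots at pH 2, 3, 4 and 5 and adopt the value with the highest recovery and cleanest boundary.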